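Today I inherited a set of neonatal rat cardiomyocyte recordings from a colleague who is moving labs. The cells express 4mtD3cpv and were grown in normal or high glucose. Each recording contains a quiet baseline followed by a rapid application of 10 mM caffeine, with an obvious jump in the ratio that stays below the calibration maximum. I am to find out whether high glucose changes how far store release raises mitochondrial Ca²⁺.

I would worry about this sensor if the store were leaking slowly, because matrix Ca²⁺ could then stay too near rest to register, and I would need mito-R-GECO1. But 10 mM caffeine dumps the store within seconds, and these responses are plainly in range. A higher-affinity probe might clip them. I will therefore use the files as they are, subtract background, measure each cell's peak FRET ratio above its baseline, and compare the glucose conditions with each cell isolation as one replicate.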